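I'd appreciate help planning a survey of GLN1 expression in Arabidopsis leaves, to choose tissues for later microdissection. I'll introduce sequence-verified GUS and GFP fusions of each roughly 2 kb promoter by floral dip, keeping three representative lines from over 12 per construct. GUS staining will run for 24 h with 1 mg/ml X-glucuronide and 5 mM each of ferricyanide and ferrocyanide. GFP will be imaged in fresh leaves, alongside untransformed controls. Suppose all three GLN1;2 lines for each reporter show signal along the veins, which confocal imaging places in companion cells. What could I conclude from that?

A promoter fusion reports what that fragment does at its insertion site, so the question is whether the vein signal could come from neighbouring DNA or from an incomplete promoter.

Neighbouring DNA is a very unlikely explanation. Independent floral dip transformants carry insertions at different sites, which commonly alter the strength of expression and occasionally add an odd pattern to one line. To mislead you here, six separate insertions, chosen as representative of larger sets, would all have to acquire the same vascular pattern by chance.

Missing regulatory elements would affect every line alike, so agreement between lines doesn't address them. However, Arabidopsis has a compact genome, and 2 kb of upstream sequence usually captures a gene's main tissue pattern. An omitted element might change the level or leave out an additional site of expression, but to send you to the wrong tissue, the fragment would have to be consistently active in companion cells where the native gene is silent. Nothing here points to that, and a cytosolic glutamine synthetase makes good physiological sense in cells that load amino acids into the phloem. Your microdissection will also measure the native transcript, so the reporters need only tell you where to cut.

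The two reporters support each other well. Ferricyanide and ferrocyanide at 5 mM limit the spread of the GUS reaction intermediate during the long stain, while GFP in fresh leaves gives cellular resolution, with untransformed plants accounting for autofluorescence.

You could conclude that the GLN1;2 promoter is active in leaf vein companion cells at the stage and under the conditions examined, and that the native gene is very likely expressed there. Choose the veins, specifically the phloem if you can resolve it, for microdissection, with adjacent mesophyll as the comparison.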